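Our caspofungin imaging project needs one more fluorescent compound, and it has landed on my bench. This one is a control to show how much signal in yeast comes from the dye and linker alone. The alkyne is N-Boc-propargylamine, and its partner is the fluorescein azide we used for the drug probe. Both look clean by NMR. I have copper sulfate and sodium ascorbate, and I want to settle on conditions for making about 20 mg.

Boc protection gives false comfort when the substrate is a metal-binding peptide. Caspofungin keeps a cluster of hydroxyls and amides that probably ties up copper, so there I would add bipyridine from the start. Even that rests on sparse evidence and varies between labs, so it needs checking with and without ligand.

Today's alkyne, though, is just a small linker with a single carbamate. There is no peptide in the flask and no such cluster to hold the catalyst. Ordinary ligand-free conditions are the right choice.

I will dissolve the azide with 1.2 equivalents of alkyne in degassed tert-butanol and water (1:1), adding a little DMF if the dye needs it. Then I will add 0.1 equivalents of copper sulfate and 0.3 of fresh sodium ascorbate, and stir at room temperature away from light. At two hours I will check LC-MS for a dye-absorbing peak with the combined mass of the reactants. When the azide is consumed, I will purify, remove the Boc group and repurify as usual.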